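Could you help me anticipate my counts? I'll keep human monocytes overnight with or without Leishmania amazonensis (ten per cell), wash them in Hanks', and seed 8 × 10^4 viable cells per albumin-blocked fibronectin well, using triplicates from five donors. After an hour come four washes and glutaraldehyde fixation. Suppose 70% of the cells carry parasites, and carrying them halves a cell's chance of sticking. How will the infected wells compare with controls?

Let's call the chance that a control monocyte sticks and survives the washes p. In the infected wells, we have 30% of cells without parasites sticking at p and 70% sticking at half of p. Adding those gives 0.30p + 0.35p, or 0.65p. Since we seed equal numbers of viable cells, any overnight deaths don't directly reduce the count.

Now, we've assumed that the parasite-free 30% behave like controls, although they spent the night among substances released by parasites and infected neighbours. Could that move the answer much? If their adhesion changed by a fifth in either direction, we'd get 59% or 71% of control. To erase the difference, they would have to stick more than twice as well as normal. Washing removes the soluble material before the assay, and although some priming could persist, nothing here suggests an effect that large. It would matter more for explaining the mechanism than for anticipating the counts.

We should also ask whether the wells fill up, since crowding would compress the difference. Taking a monocyte as roughly 12 µm across, 80,000 cells cover about 0.09 cm² before spreading. Even a 96-well plate offers about 0.32 cm² per well, and only some cells will attach, so space is unlikely to limit us.

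So we expect the infected wells to hold about 65% as many adherent monocytes as their donor-matched controls, a drop of about 35%. The absolute numbers depend on p: if half the control cells stick, for example, we'd count about 40,000 against 26,000 per well. Among the cells left in the infected wells, about 54% (0.35/0.65) should carry parasites, down from the 70% we seeded.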